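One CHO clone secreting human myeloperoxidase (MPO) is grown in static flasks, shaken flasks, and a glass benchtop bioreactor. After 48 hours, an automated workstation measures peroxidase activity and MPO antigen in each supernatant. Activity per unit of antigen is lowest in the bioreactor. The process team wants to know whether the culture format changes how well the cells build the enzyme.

An antigen assay counts MPO even after hydrogen peroxide in the medium has permanently inactivated it. Activity per unit of antigen therefore reflects both how the enzyme was made and what happened after secretion.

**Question 1. Why is using a single clone not enough to make this comparison fair?**

Peroxide comes from cells and from medium exposed to light. Vessels differ in cell density and illumination, so identical enzyme may suffer unequal damage. No precaution taken after sampling undoes it.

**Question 2. How should the cultures be rerun?**

The essential change is to have catalase present throughout secretion. Use complete medium and cover the vessels. Titrate from about 0.5 µM, which is tolerated but not known to be optimal, and select a common dose beyond which specific activity stops rising in every format. Rescue has been seen in only a few lines, so verify it with parallel catalase-free cultures. Also grow untransfected cells with catalase.

Exchange into fresh catalase-containing medium every 24 hours and analyze each harvest separately. Supplement harvests with 50 nM catalase and 1 mM PMSF, centrifuge, and freeze at −80°C. If concentration is needed, mix about 7 mL with an equal volume of pH 7.3 buffer containing catalase. Bind to 50 µL of SP-Sepharose, wash at 200 mM NaCl, elute at 1 M, and dialyze.

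**Question 3. How should the workstation measure the samples, and what would the results mean?**

Program it to capture MPO in high-binding wells coated with 2 µg/mL polyclonal antibody, wash, and incubate with TMB for 30–45 minutes. Otherwise, serum interferes and catalase removes the substrate peroxide. Assign the ELISA its own wells, because the activity reaction can damage antigen. Calibrate both with the same purified MPO, spanning roughly 4–250 ng/mL for activity and 0.5–30 ng/mL for antigen.

Compute 100 × active MPO / total MPO, and check that protected samples come near 100%. A gap that catalase closes reflects peroxide exposure. One that remains at saturation suggests altered enzyme.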